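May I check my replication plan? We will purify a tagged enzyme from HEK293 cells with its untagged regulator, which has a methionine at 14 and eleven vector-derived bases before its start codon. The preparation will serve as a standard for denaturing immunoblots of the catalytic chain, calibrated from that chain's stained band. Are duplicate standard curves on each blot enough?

Your regulator combines leftover upstream DNA with an early alternative start. That arrangement can produce a clipped protein, probably through downstream initiation, which copurifies normally and misleads anyone studying regulation. It could happen here.

For it to affect your answer, though, the measurement would have to depend on the regulator. You separate the chains in SDS, then calibrate and detect only the catalytic one. A nanogram of that chain gives the same signal whichever partner it previously had.

Go ahead with the existing plasmids. Duplicate curves are reasonable: use about five dilutions spanning your samples, stay within the linear range, and freeze single-use aliquots so that every blot shares one standard.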